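Dear colleague, how would you detect injury in skin that is already injured? Shaving and scrubbing a horse before injections can leave microscopic ulcers, even at control sites, masking damage from the drug. Preparing every sample identically cannot help when preparation itself produces the outcome.

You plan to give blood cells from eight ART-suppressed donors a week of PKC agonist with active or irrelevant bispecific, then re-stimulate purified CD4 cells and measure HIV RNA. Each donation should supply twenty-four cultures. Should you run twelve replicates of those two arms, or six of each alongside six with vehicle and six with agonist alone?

In your first design everything receives a potent preparation, which can use up the change you hope to see. The agonist is your razor, and lost RNA your ulcer, so a working bispecific could look useless however well replicated. A vet can try gentler clipping, but you need the shock, and must measure its consequences.

Take the second design. Agonist alone lowers re-stimulated RNA in some donors, possibly by removing or dulling responsive cells; sparse evidence suggests around half. Calculate agonist over vehicle for each person, and flag drops exceeding replicate scatter before examining the active arm. Then compare the bispecifics in everyone, regarding a flagged donor's null result as leaving killing ability undecided.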